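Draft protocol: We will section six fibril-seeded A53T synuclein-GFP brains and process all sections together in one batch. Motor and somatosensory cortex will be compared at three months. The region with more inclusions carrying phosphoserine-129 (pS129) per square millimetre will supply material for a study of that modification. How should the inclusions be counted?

Comments: Variation between staining runs is the obvious concern, but a single batch removes it.

An antibody count would recognise objects through a label, and labels can fail in the most damaged cells. Receptor-binding probes, for instance, miss some impaired tumour T cells, probably through weak or scarce receptors. In these mice, a small, unexplained subset of inclusions lacks pS129 and often accompanies dying nuclei, so death estimates need GFP-defined inclusions and separate scoring of long-lived astrocytes.

That distortion matters only if the unlabelled objects belong in the answer. They may well occur here, but you want phosphorylated material, and they cannot change which region offers more. Use the ordinary count.

1. Stain matched sections for pS129.
2. Apply one threshold, set on unseeded transgenic tissue.
3. Count inclusions positive for both GFP and pS129 per square millimetre.
4. Compare regions within each mouse and choose the richer.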